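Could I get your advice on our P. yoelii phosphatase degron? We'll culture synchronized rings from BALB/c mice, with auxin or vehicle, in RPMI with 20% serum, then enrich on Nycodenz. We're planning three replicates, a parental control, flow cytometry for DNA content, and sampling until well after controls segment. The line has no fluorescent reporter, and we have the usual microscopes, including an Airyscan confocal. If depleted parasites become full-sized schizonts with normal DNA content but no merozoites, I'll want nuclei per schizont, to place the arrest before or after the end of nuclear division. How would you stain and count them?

The natural choice is Hoechst on fixed cells, counted in Airyscan stacks, so the question is whether one DNA spot would equal one nucleus in the phenotype you describe. Flow cannot settle that, because a few polyploid nuclei and many haploid ones can give the same total signal.

Losing mature controls to egress worries me little, since P. yoelii schizonts generally rupture poorly in static culture, and your late samples should distinguish delay from arrest. Nycodenz does select by density, but full-sized arrested schizonts should band much like controls. Multiple infection of one red cell could inflate counts, although seeing each parasite's outline would deal with that.

Crowding is harder to dismiss. A dozen or more nuclei, each about a micron across, share a mouse red cell. They become easy to count when segmentation compacts them and parcels them into merozoites, which is exactly the step your depleted parasites would lack. Fully divided nuclei pressed together could merge into a few lobed masses, especially along the optical axis, making a pure segmentation defect look like failed nuclear division. Conversely, two separated DNA masses can still share an envelope. Airyscan helps, but DNA staining shows no boundary, and accurate counts in segmented controls would not validate counts in the mutant.

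I would therefore use ultrastructure expansion microscopy, which gives roughly fourfold enlargement and needs no reporter. Stain DNA with SYTOX, membranes with BODIPY TR ceramide and total protein with a fluorescent NHS ester, then take complete Airyscan stacks. Count separate envelope-bounded nuclei in about thirty schizonts per condition per replicate, recording connected masses and persistent spindles as unfinished division. Control-like numbers of separate nuclei would place the arrest after division.

As the one precaution, make the deciding comparison on samples fixed when controls have just segmented, before arrested nuclei deteriorate. Ordinary Hoechst counting might give the same answer, but I think the risk of misplacing the arrest is substantial enough to justify expansion.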